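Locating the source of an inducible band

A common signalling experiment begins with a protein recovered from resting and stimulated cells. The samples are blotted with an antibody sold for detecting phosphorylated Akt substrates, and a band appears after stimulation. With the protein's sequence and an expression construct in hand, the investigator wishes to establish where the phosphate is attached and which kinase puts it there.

Most investigators first look for a serine or threonine with arginines three and five residues upstream, mutate it, and expect a blank lane. However, the antibody tolerates partial matches, including PKA-type sites with arginines only two and three residues upstream. A protein with one full consensus match can thus carry several detected sites. When the stimulus phosphorylates several basic sites, expect the band to survive a single substitution and to disappear only with combined mutations.

1. Inventory the responsive sites, preferably by mass spectrometry of resting and stimulated protein. Record regions that were not covered.
2. Keep every responsive site with nearby upstream basic residues as a candidate. Closeness to the consensus does not predict its share of the signal.
3. Blot wild type, each single mutant and combinations under both conditions. Let R be phospho-signal divided by total recovered protein. The retained fraction is (stimulated R − basal R) for the mutant, divided by the same difference for wild type.
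4. Add substitutions until induction reaches background, and test that the resulting protein still functions. This implicates the group of sites. To show that a particular member is detected, restore it alone.
5. Verify each site on endogenous protein with a site-specific antibody validated against the matching mutant. Persistence of the motif band in a mutant is no proof that the removed residue was unphosphorylated.
6. Determine the kinase separately with agonists, inhibitors or knockouts, using known substrates as controls. Even a perfect Akt consensus can be phosphorylated by PKA.

The mutant evidence behind this advice is narrow and qualitative, and other antibodies may behave differently. The panel in step 3 provides the check for a new protein. Where only one recognizable site is phosphorylated, one substitution can still remove the band.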